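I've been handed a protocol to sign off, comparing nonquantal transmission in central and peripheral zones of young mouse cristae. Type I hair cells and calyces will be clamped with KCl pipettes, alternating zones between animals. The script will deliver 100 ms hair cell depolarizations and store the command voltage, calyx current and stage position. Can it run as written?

We'd be recording what we asked the sender to do, with no record of what it did. That matters whenever the equipment can reach the receiver by itself, because a response then doesn't prove that the sender took part.

An unsealed hair cell pipette can give graded, fast-plus-slow calyx currents, probably by releasing K+ on each positive step. A zone where seals are harder to keep could appear to transmit differently.

It can't run until the script also stores raw hair cell current. I'll add ±10 mV steps around −100 mV to each block, and require membrane capacity transients there and voltage-gated currents during depolarizations. I'll add a +10 mV calyx step too. A relaxation matching the evoked time constant within about 10%, or symmetric on and off jumps in the evoked current, will count toward the artifact. Sweeps lacking an intact presynaptic record stay out of the comparison.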